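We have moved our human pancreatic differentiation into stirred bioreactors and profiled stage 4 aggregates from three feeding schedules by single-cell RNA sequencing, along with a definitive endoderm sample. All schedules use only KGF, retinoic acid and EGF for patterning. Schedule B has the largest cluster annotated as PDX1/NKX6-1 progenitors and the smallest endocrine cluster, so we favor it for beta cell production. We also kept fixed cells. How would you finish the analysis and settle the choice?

A cell can express PDX1 and NKX6-1 while also running an intestinal program, and annotation by those two genes will still call it a pancreatic progenitor. This can happen without BMP inhibition, as in your reactors, and can accompany very poor endocrine yield. B's small endocrine cluster is no evidence in its favor.

For each schedule, select cells expressing both genes and compute the fraction that also express CDX2. Avoid sample averages, which mix in CDX2 from NKX6-1-negative cells. Because dropout hides co-expression, verify the fraction by triple-staining your fixed cells against an endoderm control. Shortlist schedules with many CDX2-negative progenitors; no threshold has been established.

If co-expression is substantial, run a reactor with 50 ng/mL Noggin across stages 2–4, looking for less CDX2 without progenitor loss. This remedy has limited support, so induce all candidates identically beside the unmodified process. Check NEUROD1 and NKX2.2 at roughly three days, and decide on C-peptide+/NKX6.1+ output. Clean profiles alone cannot settle it, because a stage 2 pulse of LDN193189 can also suppress CDX2 yet bring no endocrine benefit.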